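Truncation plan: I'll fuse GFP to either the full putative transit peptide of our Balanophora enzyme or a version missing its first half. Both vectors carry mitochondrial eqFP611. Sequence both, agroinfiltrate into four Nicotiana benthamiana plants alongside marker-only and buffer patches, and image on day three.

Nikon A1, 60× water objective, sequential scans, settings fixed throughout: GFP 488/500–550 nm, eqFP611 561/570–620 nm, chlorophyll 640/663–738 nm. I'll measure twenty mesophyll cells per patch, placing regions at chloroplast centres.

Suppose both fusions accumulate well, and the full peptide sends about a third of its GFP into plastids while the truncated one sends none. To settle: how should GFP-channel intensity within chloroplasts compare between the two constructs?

The measurement regions sit on the most autofluorescent structures in the leaf, so the first consideration is whether chlorophyll could pass for plastid GFP. The 488 nm line does excite chlorophyll, but its emission lies almost entirely above 650 nm, about 100 nm beyond the edge of the 500–550 nm window. Bleed-through should be negligible. Healthy chloroplasts may give a little green background from other compounds, but at fixed settings this is common to both constructs, and the marker-only patches measure it. It would matter only if the imported GFP were barely detectable, and a third of a well-accumulated fusion should be far above that level.

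Mesophyll chloroplasts are roughly 5 µm across, against an optical section of roughly 1 µm, so central regions will mostly exclude the surrounding cytosol. Sequential scanning and the separate emission windows keep the red mitochondrial signal apart from GFP.

Expected result: GFP-channel intensity within chloroplasts will be clearly higher with the full transit peptide. Those cells should show GFP inside the chlorophyll outlines, with the remaining signal elsewhere in the cell. With the truncated peptide, chloroplast centres should read at or near the marker-only level, probably appearing as dark bodies against fluorescent cytosol.

For the analysis, subtract each plant's marker-only chloroplast mean, average the twenty cells in each patch, and compare the constructs within plants, giving four biological replicates. Report the difference in corrected intensity, since a fold change would be unstable with a denominator near zero.

That difference would mean that the full peptide can direct GFP into N. benthamiana plastids and that its first half is required for it to do so.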